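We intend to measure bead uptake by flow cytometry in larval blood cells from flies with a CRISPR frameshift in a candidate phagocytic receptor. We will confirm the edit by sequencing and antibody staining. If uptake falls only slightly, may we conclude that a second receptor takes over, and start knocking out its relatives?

Not yet, because a frameshift can leave protein that staining misses. In adult fly heads, drpr^CR1 keeps short Draper isoforms, and the accepted null drpr^Δ5 gives bands matching them, though both stain negative. Their functional importance is undetermined, and your larval cells need checking separately. Start by blotting mutant and wild-type blood cells. Then measure uptake in wild type, homozygotes and your allele over a deficiency. Lower uptake over the deficiency suggests residual function. If it drops, first try deleting the coding region, verify protein loss, and assay that line before targeting relatives.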